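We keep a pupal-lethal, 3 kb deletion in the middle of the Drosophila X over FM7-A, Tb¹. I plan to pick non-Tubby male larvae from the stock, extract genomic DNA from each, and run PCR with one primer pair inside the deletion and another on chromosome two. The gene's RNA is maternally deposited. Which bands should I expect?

Maternal RNA often complicates work on young mutants, but it won't be a template in your genomic PCR.

You are, though, relying on an established stock to lack a sequence, and PCR finds a copy wherever it lives. A standard wheat deletion line gives bands from its "missing" segment, possibly because some of it moved to another chromosome.

FM7-A does have displaced material. It is an X;4 translocation, with the X tip and rDNA on an unmarked fourth that balancer males can't live without. This upsets progeny ratios, and many of your non-Tubby males may carry it. To give a misleading band, however, it would have to include your amplicon, and a mid-X site lies far outside it.

Expect the chromosome-two band and no band from within the deletion. Pick the larvae and run the PCR as planned.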